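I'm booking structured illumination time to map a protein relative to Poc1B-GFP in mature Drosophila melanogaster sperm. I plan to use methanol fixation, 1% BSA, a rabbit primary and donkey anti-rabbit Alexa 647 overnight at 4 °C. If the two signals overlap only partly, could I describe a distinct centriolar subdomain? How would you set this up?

Detect your primary with an alpaca VHH or chicken IgY conjugate, which avoids a background that could pass for your subdomain. Most donkey and goat IgG secondaries, including Alexa 647 versions, label this region without a primary and partly overlap Poc1B-GFP. Finer resolution cannot tell you what an antibody has bound.

Acquire and reconstruct secondary-only and antibody-free slides identically, looking for a spot unique to the former. Use mature sperm for both, since spermatocytes and early spermatids can hide the problem. Check the primary against nonimmune rabbit IgG, and then start mapping.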